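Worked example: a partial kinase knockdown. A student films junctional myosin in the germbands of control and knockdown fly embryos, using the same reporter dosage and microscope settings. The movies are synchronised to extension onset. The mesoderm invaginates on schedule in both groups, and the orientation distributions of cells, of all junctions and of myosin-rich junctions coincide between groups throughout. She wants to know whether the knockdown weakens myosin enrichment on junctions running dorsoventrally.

Calculate the usual axis-projected score and compare it between groups. Fit each cell's junction intensities to I(θ) = m + a·cos2θ + b·sin2θ, taking θ from the anteroposterior axis. The score is −a, which is positive when dorsoventral junctions are brighter. Average it within each embryo at each time, then report the group difference with a confidence interval based on embryos.

This score equals A·cos2δ, where A is polarity strength and δ is the tilt of the enriched junctions from the dorsoventral axis. It becomes ambiguous when a tissue pull turns those junctions further in one group, because better alignment then passes for recruitment. Such cases require each cell's amplitude, √(a² + b²), with tilt examined separately.

Here the orientation distributions coincide, so tilt discounts both groups equally. A lower score in the knockdown can be read as weaker polarised enrichment, and the student can proceed.

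Reports of how pulling affects myosin vary between laboratories. When applying this score to another perturbation, overlay the orientation distributions again.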